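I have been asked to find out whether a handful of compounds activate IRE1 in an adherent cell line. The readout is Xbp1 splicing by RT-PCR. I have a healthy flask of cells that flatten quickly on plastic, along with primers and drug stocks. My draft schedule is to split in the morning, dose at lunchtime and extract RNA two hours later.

That schedule needs changing, because replating can itself activate IRE1. In MC3T3-E1 cells, splicing rises as they spread, peaks around six hours and returns to baseline by 24 hours. I could be harvesting at the worst moment. A vehicle well would reveal the background, but I could not safely subtract it, since splicing can saturate. Lifting with EDTA instead of trypsin would not prevent it either.

So I will seed at least 24 hours before dosing, sparsely enough to stay subconfluent, with the same surface and plating time throughout. I will harvest drug and vehicle wells together and include 2 mM DTT for six hours as a positive control. From the spliced (S) and unspliced (U) band intensities, I will report S/(S + U) for every group.

Not every line responds this way, so I will also collect untreated cells at 3, 6, 9 and 24 hours and at dosing time, in three independent experiments. Dosing can start once splicing has settled to the level of a subconfluent culture undisturbed for about 48 hours.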